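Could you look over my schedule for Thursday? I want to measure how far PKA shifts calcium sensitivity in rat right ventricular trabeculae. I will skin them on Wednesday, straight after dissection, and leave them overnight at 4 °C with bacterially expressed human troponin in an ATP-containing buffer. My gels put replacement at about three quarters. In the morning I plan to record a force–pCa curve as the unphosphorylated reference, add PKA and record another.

Add a lambda phosphatase step on Thursday, immediately before the first curve. Troponin I can emerge from that exchange carrying nearly one phosphate per molecule, masking part of the PKA shift. Retained kinases probably phosphorylate the incoming protein, even in the cold without added cAMP, although this is inferred.

Wash out ATP, then EGTA, and incubate for one hour at room temperature in EGTA-free rigor buffer with 1 mM MnCl₂ and 3,000 units/mL enzyme. Give three ten-minute washes in relaxing solution and record promptly. Check companion trabeculae by Phos-tag blot, aiming below 0.1 mol Pi/mol.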